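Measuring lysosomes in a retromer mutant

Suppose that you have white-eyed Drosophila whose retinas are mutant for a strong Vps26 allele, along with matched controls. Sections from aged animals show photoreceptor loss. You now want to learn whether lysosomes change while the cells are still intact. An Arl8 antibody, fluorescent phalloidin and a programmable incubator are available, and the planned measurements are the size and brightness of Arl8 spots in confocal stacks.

Begin by piloting both brightness and duration. Dim light can conceal a defect, probably because rhodopsin turnover supplies too little cargo, while excessive light damages the cells you want to study.

For white-eyed flies with a mild crumbs allele, 12-hour days at 2,100–2,500 lux with dark nights reveal enlarged Arl8 compartments and preserve the retina for ten days. Those settings rest on one allele in one laboratory. Strong Vps26 mutants can suffer damage within about four days at 1,800 lux despite dark nights, and some other mutants show endolysosomal defects in room light.

1. Keep both genotypes at 25°C on food containing carotenoids.
2. Try several daytime intensities, measured at the vials, with 12-hour nights. Start sampling before day four.
3. Inspect rhabdomeres with phalloidin, and shorten or dim any exposure that damages them.
4. Look for rows of Arl8 compartments near control rhabdomere bases. If rows are missing and clusters are rare, suspect insufficient light and treat a negative result as inconclusive.

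Then compare spot size and intensity in intact retinas, using flies as replicates.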